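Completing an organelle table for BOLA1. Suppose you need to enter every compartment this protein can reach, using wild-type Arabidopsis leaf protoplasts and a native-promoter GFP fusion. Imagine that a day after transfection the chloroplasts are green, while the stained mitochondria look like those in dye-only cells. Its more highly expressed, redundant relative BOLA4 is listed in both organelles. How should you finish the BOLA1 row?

Most people would turn up the laser, but BOLA1-GFP stays undetectable in these mitochondria even when plastids saturate. BOLA4's presence keeps that signal out of view.

Transfect the same fusion into BOLA4-knockout and wild-type protoplasts together, using matched settings exposed for mitochondria. Also transfect wild type with a UBIQUITIN10-driven version. Both changes reveal mitochondrial labelling. A trace is probably there ordinarily, though the interventions might create the pool. Once your images confirm the pattern, enter "plastids in wild type; also mitochondria without BOLA4 or under a strong promoter."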